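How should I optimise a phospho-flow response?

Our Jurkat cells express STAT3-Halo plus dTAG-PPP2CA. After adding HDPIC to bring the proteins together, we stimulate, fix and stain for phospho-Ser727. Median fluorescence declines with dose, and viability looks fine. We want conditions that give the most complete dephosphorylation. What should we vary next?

Most people would raise the dose until fluorescence bottoms out, but that may select for losing STAT3-Halo. Chloroalkane bridges can deplete their target without removing its phosphates. Co-stain for the total fusion and track both abundance and phospho/total in matched active-enzyme, H118Q-inactive and dTAG-only cells. Real dephosphorylation lowers the ratio only with compound plus active enzyme. If both stains just dim together in every line, swap Halo for bromoTAG and try non-covalent BDPIC at 100 nM for two hours. That change works for TFEB, but STAT3 needs its own validation with these controls.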